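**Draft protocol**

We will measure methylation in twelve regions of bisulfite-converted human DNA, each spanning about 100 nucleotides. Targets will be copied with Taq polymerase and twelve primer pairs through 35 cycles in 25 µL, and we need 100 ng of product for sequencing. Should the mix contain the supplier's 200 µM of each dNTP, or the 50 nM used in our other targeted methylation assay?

**Comments**

A large excess of building blocks can backfire when it favours a competing product. That can happen in Stoffel/Ampligase inversion probe capture, where more dNTP may mean fewer inserts. Findings there are mixed, so users should start at 5–50 nM, for 16 hours at 50 °C, and check by sequencing.

Such a fill copies each template once and needs only femtomoles. Yours is ordinary PCR, with no circle to close and much more DNA to make. At 50 nM each, the tube holds enough nucleotide for under 2 ng, so the standard concentration is right.

1. Use 200 µM of each dNTP in the supplier's buffer.
2. Run the 35 cycles with a no-template control.
3. Purify, quantify and sequence the products as usual.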